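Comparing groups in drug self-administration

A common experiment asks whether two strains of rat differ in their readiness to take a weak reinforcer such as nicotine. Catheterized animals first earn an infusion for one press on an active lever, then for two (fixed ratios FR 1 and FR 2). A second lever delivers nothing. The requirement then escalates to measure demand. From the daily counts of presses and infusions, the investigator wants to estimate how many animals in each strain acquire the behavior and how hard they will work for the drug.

The most consequential decision is which animals enter escalation. When infusions are cheap, pressing both levers indiscriminately may supply ample drug, and a preference may appear only as the price rises. Removing all failures at FR 2 therefore undercounts acquisition, penalizes the strain slower to discriminate, and confines demand estimates to early discriminators. Fix the following procedure in advance for all groups.

Run saline controls of each strain alongside the drug animals, with the same cues and schedules. Long sessions can produce many drug-free infusions, so a borrowed cutoff may mislead.

Beginning with the third session, assess two criteria over a moving three-session window. Active presses must average at least double the inactive presses. Mean infusions must exceed the upper 95% confidence limit of the saline mean for those sessions, calculated as mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom.

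After FR 2, test catheter patency and exclude failures. Advance the animals meeting both criteria, and also those meeting the intake criterion alone. Any of the latter that reach 2:1 during a previously chosen window of escalation are late acquirers, and their demand data are included. The intake threshold no longer applies, because consumption declines with price. Animals with low training intake, and those that never discriminate, are non-acquirers.

Present the proportions acquiring after FR 1, after FR 2, and including late acquirers. As checks, tabulate the criterion each animal failed, estimate demand with and without late acquirers, and compare intake in all animals and in acquirers alone. Score the controls on both criteria to gauge false positives, since individuals can exceed a confidence limit for a mean.

Support for this procedure is thin, and higher ratios coincide with more practice, exposure, and age. A closing gap may reflect delayed discrimination, but it does not establish equivalence. The early classification remains suitable when learning speed is the question or when failing animals take only saline-level amounts.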